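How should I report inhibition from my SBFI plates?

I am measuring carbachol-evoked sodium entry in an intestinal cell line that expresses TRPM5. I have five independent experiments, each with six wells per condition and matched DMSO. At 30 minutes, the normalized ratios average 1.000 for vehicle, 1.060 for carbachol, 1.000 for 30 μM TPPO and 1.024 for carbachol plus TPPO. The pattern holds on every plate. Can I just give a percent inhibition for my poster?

Compare TPPO alone with vehicle first. Yours both read 1.000, so the ordinary calculation is appropriate.

That comparison matters because a blocker that moves the baseline can hide or mimic inhibition. In HGT-1 gastric cells, 500 μM TPPO lifts the SBFI signal about as far as 3 mM caffeine does, and adding both roughly doubles the response, even though most of caffeine's effect depends on TRPM5. With nicotine also shifting resting sodium and 9-phenanthrol overlapping the dye's spectrum, knockdown has to be the main test there. At your dose and in your cells, the baseline shift is absent.

Your carbachol response is 1.060 − 1.000 = 0.060. With blocker, it is 1.024 − 1.000 = 0.024. Inhibition is therefore 1 − 0.024/0.060, or 60%.

Do this within each experiment, then report the mean and confidence interval with n = 5. Show all four conditions on the poster, and say that the response is partly TPPO-sensitive, consistent with a contribution from TRPM5.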